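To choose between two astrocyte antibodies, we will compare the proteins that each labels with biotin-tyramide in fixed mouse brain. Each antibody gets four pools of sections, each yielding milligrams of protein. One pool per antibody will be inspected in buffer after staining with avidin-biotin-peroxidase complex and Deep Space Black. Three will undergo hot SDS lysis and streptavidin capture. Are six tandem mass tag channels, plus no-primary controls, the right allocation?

Reviewer's comment: Your count assumes that inspecting a sample uses it up. Yet an assay often needs only one small, firmly held feature, which can outlast treatment that changes everything around it. Nematodes dipped in near-boiling water die, for example, while their membrane-anchored fluorescent proteins generally keep glowing in place.

Your anchored feature is biotin, covalently joined to tissue proteins. Avidin and precipitate might seem to put it beyond reach, but sections stained this way give protein abundances similar to unstained ones, probably because hot detergent denatures avidin. Using three pools instead of four would widen your 95% confidence intervals by about 30%, and you could miss a real difference between the antibodies.

Please budget eight randomized channels plus controls, keeping the stained pools as technical replicates. Sonicate each pool separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, heat at 99 °C for an hour, and dilute to 2% SDS for capture. The evidence is limited, so confirm that each stained pool clusters with its own antibody group. Model staining or exclude those pools only if they shift consistently beyond the unstained scatter.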